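A signal that can pass between neighbors tends to appear in more places than it started. Consider nanovials, small open containers that each trap a cell and capture the antibody it releases. While they are loaded together, antibody escapes into the common medium and coats other containers, so nonsecreting cells appear productive.

Even enclosure may not suffice. When enzymes in separate lipid vesicles make a building block for copying their own genes, vesicles with inactive genes also gain copies, probably because the building block crosses the membranes. Each assay loses contrast because its supposed negatives are connected to its positives.

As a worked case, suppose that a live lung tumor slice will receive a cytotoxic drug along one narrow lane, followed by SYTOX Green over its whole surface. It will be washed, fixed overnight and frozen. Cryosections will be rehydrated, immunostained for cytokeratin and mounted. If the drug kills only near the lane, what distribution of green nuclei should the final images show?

The design assumes that positive and negative cells stay distinct while soaking together. That assumption fails whenever spare label can reach something able to retain it. The dye-bearing tissue is the source in this case, the buffer is the common medium, and the surviving cells are the negatives, whose membranes no longer exclude dye after processing. Green may therefore extend far beyond the lane, even to every nucleus, falsely suggesting widespread killing.

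The timing is a particular fact about these sections: SYTOX Green can remain confined through fixation and cutting, and spread when they are wetted. Residual dye is the probable, though untested, explanation. To preserve the death map, air-dry sections in the dark and image them before adding any buffer or mountant. Compare the band with a photograph of the intact slice. Then stain for cytokeratin and align that image to the dry one by tissue landmarks. If a slide is already wet, take the map from an adjacent dry section.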